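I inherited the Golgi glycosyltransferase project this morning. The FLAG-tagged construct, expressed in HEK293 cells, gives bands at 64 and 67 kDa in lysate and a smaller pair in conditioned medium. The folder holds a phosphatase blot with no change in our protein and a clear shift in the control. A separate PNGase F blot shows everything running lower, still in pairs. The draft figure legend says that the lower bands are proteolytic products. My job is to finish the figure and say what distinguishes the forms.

Signing off on that legend would dismiss phosphorylation before it has been properly tested. A doublet can withstand each enzyme separately and still collapse with both. The glycans might obscure the mobility difference, or the phosphate might be inaccessible until the protein is deglycosylated or unfolded. The shifted control only tells me that the enzyme worked. I need to give it deglycosylated protein.

First, I will prepare lysate and medium with protease inhibitors and leave out phosphatase inhibitors. I will denature both, then add nonionic detergent so that the SDS does not disable the enzymes.

Next, I will split each into four tubes, for no enzyme, phosphatase only, PNGase F only, and both. The PNGase F incubation comes first, followed by phosphatase with its cofactors. Every tube gets the same buffers, times, and temperatures.

Then I will load them side by side on a gel chosen to resolve the smaller, deglycosylated forms. What matters most is whether the gap left by PNGase F closes when phosphatase follows.

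I will read the lysate and medium pairs independently, since their causes could differ. Merging with PNGase F alone would mean N-glycans. Merging that requires phosphatase would probably mean phosphorylation. Survival through a complete double digest would favor cleavage, O-glycosylation, or alternative initiation, without excluding resistant phosphate.

If I get one band, it should hold about the summed signal of the original two, or I may simply have degraded one. Adding phosphatase inhibitors should also preserve the pair. I can then seek confirmation by running deglycosylated material on a Phos-tag gel.

The basis for this precaution is narrow, so I cannot predict the outcome, and my answer will apply only to the overexpressed construct. For now, the legend will say that phosphatase did not alter the glycosylated protein's mobility and that phosphorylation remains unresolved.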